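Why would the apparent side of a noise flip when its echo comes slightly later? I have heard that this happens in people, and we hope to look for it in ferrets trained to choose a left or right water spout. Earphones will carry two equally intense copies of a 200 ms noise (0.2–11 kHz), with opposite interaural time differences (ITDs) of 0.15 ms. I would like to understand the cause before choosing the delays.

Start by calculating level differences across the entire spectrum, because one band can suggest the wrong side. For delay D and ITD magnitude T, compare 2|cos(πf(D+T))| at the lead-side ear with 2|cos(πf(D−T))| at the other, for every frequency f. They favor the lag throughout when D equals T, and alternate at longer delays.

That change is the likely reason for the flip. With ±0.25 ms ITDs, people report the lag at a 0.25 ms delay and mostly the lead at about 0.5–8 ms. In that longer range the overlap itself pulls toward the lead, probably because listeners emphasize timing while each band's envelope rises, though adaptation or delayed inhibition might be responsible. You can predict the pull's direction by making a histogram of instantaneous ITDs from 0.2–1.5 kHz bands, weighted by the product of the ears' 1/(1+exp(−z)), where z is the standardized envelope slope.

Your species and ITD both differ from that setting. Pilot delays of 0.15, 0.3 and 2–4 ms with identical and independent noises, provisionally predicting the lag where levels consistently favor it and the lead where they alternate.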